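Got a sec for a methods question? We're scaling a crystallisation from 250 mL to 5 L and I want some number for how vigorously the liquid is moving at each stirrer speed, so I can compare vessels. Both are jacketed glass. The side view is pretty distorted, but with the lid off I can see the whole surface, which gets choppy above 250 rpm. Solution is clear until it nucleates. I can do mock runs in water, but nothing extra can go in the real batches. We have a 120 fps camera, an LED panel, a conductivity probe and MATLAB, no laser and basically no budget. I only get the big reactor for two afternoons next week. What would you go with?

I'd measure mixing time with your conductivity probe in water runs. It gives one comparable number per speed and is unaffected by the distortion or chop. Surface video says little about the bulk flow.

Use the real fill height, impeller and inserts, and clamp the probe at the same relative position in each vessel. Add about 2 mL of saturated salt solution per litre at a fixed spot, and time until the reading stays within 5% of the total step. Film the display if it won't log. Do five speeds in triplicate, changing the water every few runs.

Rehearse at 250 mL this week, and check the probe's response by plunging it into salt water. If mixing is nearly that fast, film iodine being decolourised by thiosulfate against your LED panel in both vessels instead. Use the first big reactor afternoon for the sweep and the second for repeats.

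Also calculate power per volume, as power number × density × speed³ × impeller diameter⁵ / volume, in SI units with revolutions per second. Matching that is the usual starting point for scaling up, since matching mixing time can demand crystal-breaking speeds. Finally, check that spare crystals in saturated liquor stay off the bottom at your chosen speed.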